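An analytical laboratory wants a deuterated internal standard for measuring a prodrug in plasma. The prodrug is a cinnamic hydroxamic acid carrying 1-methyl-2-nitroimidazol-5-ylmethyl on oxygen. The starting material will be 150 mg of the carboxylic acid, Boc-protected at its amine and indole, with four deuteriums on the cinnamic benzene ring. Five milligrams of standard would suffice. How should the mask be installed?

Loss of label by exchange is the familiar concern, but deuteriums on this unactivated ring are not readily exchanged.

More consequential is that the target can be assembled in two orders, through different intermediates. A sequence that serves a family of compounds transfers to a new member only if the new intermediate survives. The conventional choice here, alkoxyamine coupling, requires O-(1-methyl-2-nitroimidazol-5-ylmethyl)hydroxylamine. That compound is unstable, an empirical fact that remains unexplained, and costly labelled acid could be activated with little intact partner to receive it.

The hydroxamic acid should therefore be made first and then alkylated. Carbonyldiimidazole (1.5 equivalents, dry THF, one hour), followed by hydroxylamine hydrochloride (2 equivalents, 18 hours), provides it in 50–65% yield. Deprotonate it with sodium hydride in dry DMF at −5 °C for 20 minutes, add the chloromethyl nitroimidazole, and stir at room temperature for 18 hours. Start with 1.0–1.1 equivalents of each. The chloride is a potent alkylator, and the mixture must stay small and unheated to limit the risk of runaway. With the other nitrogens protected, expect 70–85% of the O-alkyl product, ready for Boc removal with trifluoroacetic acid and triisopropylsilane.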